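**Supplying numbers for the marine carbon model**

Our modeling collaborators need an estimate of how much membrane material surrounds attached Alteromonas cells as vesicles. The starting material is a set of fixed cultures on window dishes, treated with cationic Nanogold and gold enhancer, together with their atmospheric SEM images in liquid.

Counterstain the membranes after enhancement, and count only then. Gold alone shows vesicles poorly and could make the carbon estimate too low.

1. In a fume hood, apply osmium with ferricyanide, then thiocarbohydrazide, then osmium again, washing after each. This builds up metal in the lipid.
2. Add uranyl acetate overnight at 4 °C and lead citrate for two minutes, again washing after each, to increase contrast.
3. Check purified vesicles and a medium blank, because performance in this species needs confirming.
4. Label counts as vesicles retained near the film, since others go unseen.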